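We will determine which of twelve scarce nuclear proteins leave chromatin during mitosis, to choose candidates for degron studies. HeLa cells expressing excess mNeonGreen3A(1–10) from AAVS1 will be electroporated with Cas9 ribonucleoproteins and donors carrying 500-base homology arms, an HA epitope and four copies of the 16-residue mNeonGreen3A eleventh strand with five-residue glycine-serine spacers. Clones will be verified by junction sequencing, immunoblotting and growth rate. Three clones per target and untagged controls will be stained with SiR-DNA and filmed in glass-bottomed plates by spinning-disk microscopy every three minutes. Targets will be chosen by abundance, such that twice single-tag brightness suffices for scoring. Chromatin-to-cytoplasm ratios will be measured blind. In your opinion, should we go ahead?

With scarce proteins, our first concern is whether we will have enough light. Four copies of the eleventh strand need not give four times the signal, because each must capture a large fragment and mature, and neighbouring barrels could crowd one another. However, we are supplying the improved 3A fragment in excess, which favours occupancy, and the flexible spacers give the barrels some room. Both of those help only if the strands remain available to bind. Do we know that this particular strand stays exposed when repeated? Tandem tags work with split superfolder GFP, but mNeonGreen uses a different peptide, and its success as a single tag says nothing about how it behaves beside copies of itself. It carries hydrophobic residues meant to pack into a barrel, and ends in an Asp-Met-Met tail. Four copies on short, flexible tethers could clump together before the large fragment reaches them, and extra partner would not necessarily pry them apart.

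That is a risk rather than a certainty, but it could remove most of the amplification, and our targets are chosen on the assumption of a twofold gain. None of the clone checks measures brightness, so we would discover a shortfall only after editing twelve loci.

We should not make the knock-ins yet. We should first build less sticky four-copy arrays, removing the last three residues of each repeat and adding one or two aspartates so that neighbours may repel. We then measure them as H2B fusions in our cells, against a co-expressed reference fluorophore, beside the native array and a single native strand. Only an array giving comfortably more than twice that single strand's signal goes into the donors.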